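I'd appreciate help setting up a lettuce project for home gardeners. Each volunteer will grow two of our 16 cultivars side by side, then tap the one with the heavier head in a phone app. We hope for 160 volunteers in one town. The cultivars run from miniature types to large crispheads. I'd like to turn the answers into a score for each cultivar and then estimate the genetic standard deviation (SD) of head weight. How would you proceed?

Test the design by simulation before you mail any seed, because your cultivars may differ too much for 20 comparisons each to reveal their spread.

When means are estimated from ranks and then weighted by precision, limited replication tends to give a low genetic SD if the truth is about twice the residual SD or more. That is known from simulations of one environment, a normal trait and 20 varieties compared three at a time. Your pairs are a different design and need their own check. The suspected mechanism, in which nearly unbeaten or winless entries get huge variances and negligible weight, could operate in pairs too.

First, write out the actual pairings, making sure that chains of comparisons connect all the cultivars.

Second, simulate head weights as a cultivar effect plus a garden effect plus normal error with SD 1. Use genetic SDs of 1, 2, 3, 4 and 6, with at least 30 runs each. Keep the high values even if a pilot ranking suggests less, since that estimate could be depressed as well.

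Third, analyze every run from the head weights and again from the winners alone. Express both estimates in residual SD units and log every failed fit. Dropping failures silently would flatter the design.

Fourth, compare the estimates with the SDs you entered. If both routes land close and rarely fail, use the app as planned. If both are off, revisit the pairings and the analysis. If only the winner data give low values or frequent failures, you have detected the problem, though not its source.

In that last case, rerun with more gardeners to find what you would need. For sets of three, the guide is about 30 replicates per entry below a ratio of two and possibly over 100 above it. If your required number is out of reach, add a box for grams to the app and ask volunteers to use their kitchen scales.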